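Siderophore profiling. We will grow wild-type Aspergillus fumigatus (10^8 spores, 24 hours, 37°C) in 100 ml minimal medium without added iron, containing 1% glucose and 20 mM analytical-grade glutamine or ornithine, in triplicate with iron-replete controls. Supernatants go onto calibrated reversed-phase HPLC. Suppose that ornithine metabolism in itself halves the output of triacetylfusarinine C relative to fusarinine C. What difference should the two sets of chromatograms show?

Let's follow a spore into the flask. It swells and germinates over the first several hours, drawing on stored iron and whatever traces the medium offers. As the hyphae extend, that supply is diluted and siderophore synthesis rises. The fungus builds fusarinine C from ornithine, acetylates some to triacetylfusarinine C, and secretes both. We need it to be iron-starved on either nitrogen source when we harvest.

Could the amino acid itself relieve that starvation? We are adding about 3 g per litre, so a few parts per million of iron would contribute roughly 0.1 to 0.3 µM. That could buy some extra growth, but it is well below the many micromolar used to keep a culture replete. Both sets should still run short.

Could the ornithine culture simply be younger? Glutamine is the preferred nitrogen source, so some lag is plausible, and this could change total output considerably. To erase our comparison, however, the lag would have to leave the culture barely starting secretion at 24 hours. With a million spores per millilitre, a usable nitrogen source and no added iron, we expect many hours of production in both. Taking a ratio within each supernatant removes the direct effect of biomass, although culture age could still shift it somewhat. Dry weights will show whether the lag was unexpectedly severe.

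We should therefore see both peaks at unchanged retention times, with the calibrated ratio of triacetylfusarinine C to fusarinine C roughly halved on ornithine. For example, 4:1 on glutamine would become about 2:1. The triacetylfusarinine C peak need not itself halve, because total production can differ, and the iron-replete controls should show little of either compound.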